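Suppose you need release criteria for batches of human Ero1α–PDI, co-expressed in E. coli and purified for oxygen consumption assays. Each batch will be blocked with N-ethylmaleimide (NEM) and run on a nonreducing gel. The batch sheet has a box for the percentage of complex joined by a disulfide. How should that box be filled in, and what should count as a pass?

Fill in the box with "at least" followed by the gel value. Ordinary Ero1α–PDI contains its partners at about 1:1, yet only about 15% runs linked after NEM treatment. That becomes about 90% when alanine replaces PDI's Cys400, the resolving cysteine that releases partners from the a′ active site. The bond is probably lost during unfolding in SDS, although it could instead be a brief linkage that the mutation preserves. Either way, demanding a mostly linked wild-type band would reject normal batches.

If the linked band looks weak, work through these steps.

1. Load equal amounts of reduced complex and unreduced, NEM-treated complex. Estimate the partner ratio from the first lane and linkage from the second. If linkage accounts for the associated protein, keep your routine. If it falls far short, continue, because purifying together does not prove bonding. Extra NEM or a longer block is reported to make no difference.

2. Prepare reference complexes with each resolving cysteine changed separately, using PDI C56A and PDI C400A. Co-expressing ERp57 is a workable guard against misfolding.

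3. Treat the references and the wild-type batch in parallel with 20 mM NEM for 10 minutes at room temperature. Add nonreducing SDS buffer, heat at 95°C for 5 minutes, and run the gel.

4. Choose the reference whose linked band matches the wild-type position. This is C400A, since C56A gives a faster, non-native species with Ero1α. The jump in linkage implicates Cys400 without telling you how much of your batch is bonded.

5. If mutants are unavailable, try an acid quench followed by alkylation in denaturant. Run your routine preparation beside it, since its benefit has yet to be shown for this complex.

Record the minimum, the ratio and the C400A value in separate boxes. Pass a batch on this gel check when its partners are near 1:1 and its linked band runs at the normal position, even if that band is faint.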